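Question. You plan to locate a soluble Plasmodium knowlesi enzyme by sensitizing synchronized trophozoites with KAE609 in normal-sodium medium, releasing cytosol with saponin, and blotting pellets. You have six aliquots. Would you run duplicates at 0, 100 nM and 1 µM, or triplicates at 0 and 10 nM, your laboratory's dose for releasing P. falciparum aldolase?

Model answer. The triplicate design borrows its strength from another target. Thresholds vary, so a capable responder may register nothing. Similarly, a CX-5461 dose that triggers a stress response in fed cancer cells fails without glutamine, for unknown reasons, although more can work. Here, unreleased cytosolic enzyme would be miscalled organellar.

Choose the series, treating for two hours. In P. falciparum, a cytosolic enzyme can need 1 µM for full release even when aldolase needs less. In P. knowlesi this is only a suspicion, so look for a retention plateau and confirm that soluble organellar markers stay. If aldolase remains, check stage and saponin lot before increasing the drug.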